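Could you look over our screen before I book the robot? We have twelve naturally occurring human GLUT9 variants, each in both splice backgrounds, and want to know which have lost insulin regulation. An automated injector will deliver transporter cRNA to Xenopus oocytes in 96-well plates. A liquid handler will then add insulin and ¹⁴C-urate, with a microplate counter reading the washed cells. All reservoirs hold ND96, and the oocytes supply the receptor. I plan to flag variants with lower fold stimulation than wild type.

Change the reservoirs first. With the native oocyte receptor, the 2 mM K⁺ in ND96 can flatten even wild type's response, leaving you almost no window for detecting a loss. It can also switch which splice background looks more sensitive.

1. Keep ND96 for the expression period. For the assay, prepare K⁺-free saline from NaCl (98 mM), CaCl₂ (1.8 mM), MgCl₂ (1 mM) and HEPES (5 mM), brought to pH 7.4 with NaOH. Use it for rinses, insulin dilutions and tracer.
2. Program several exchanges before treatment, since the robot leaves liquid around each oocyte and will carry K⁺ over.
3. Pilot both wild types with insulin from 50 nM to 1 μM. Start with a half-hour pretreatment and one hour of uptake at 25°C, shortening uptake if stimulated accumulation bends away from a straight line.
4. Put wild types, vehicle wells and water-injected oocytes on every plate. Run matching ND96 plates with their own controls.
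5. Add OAT10, which should respond, and OAT4, which should not, preloading both with counter-anions. Reserve oocytes from each batch to confirm that insulin raises phospho-Akt.
6. Include 50 μM LY294002, which should eliminate most stimulation. It also lowers resting uptake, so give it wells without insulin. Genistein is a poor substitute for this check.
7. Revise your hit rule. Subtract background, then calculate both stimulated/basal and stimulated − basal, comparing each variant with its own wild type in the same saline. Without K⁺, one splice form's baseline can sit two to three times above the other's, and variants might shift too. A low ratio with a preserved increment may just reflect a high baseline. Prioritize variants that still transport but fall on both measures.

Label all hits with the assay buffer. They indicate reduced capacity to respond under artificial conditions, so follow them up in kidney cells before suggesting any effect in carriers.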